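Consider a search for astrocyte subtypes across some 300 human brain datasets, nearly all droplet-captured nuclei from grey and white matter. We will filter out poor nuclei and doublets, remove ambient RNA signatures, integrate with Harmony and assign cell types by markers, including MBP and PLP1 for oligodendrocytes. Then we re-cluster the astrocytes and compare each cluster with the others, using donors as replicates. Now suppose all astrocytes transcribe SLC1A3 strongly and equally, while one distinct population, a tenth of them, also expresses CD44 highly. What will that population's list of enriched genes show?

A cluster's enriched genes are those expressed more highly in it than in the comparison group, so the list reflects differences and depends on which cells we compare. Harmony adjusts the coordinates used for clustering, while the expression test uses the counts, summarized by donor. Because we compare astrocytes with other astrocytes, a gene they all express equally has a fold change near one, however abundant it is.

SLC1A3 is such a gene. It helps us recognize astrocytes among other brain cells, but cannot distinguish this population from its neighbours. CD44 is concentrated in one population, and a tenth of the astrocytes across some 300 datasets should give us ample nuclei and donors to detect it, even though many individual nuclei will miss the transcript by chance.

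We might wonder whether free oligodendrocyte RNA could put MBP and PLP1 on the list, particularly as CD44-rich astrocytes are common in white matter, where myelin transcripts are plentiful. For that to change our interpretation, enough would have to survive correction to define the cluster. We remove ambient signatures and doublets before re-clustering, and this population has a real expression difference of its own. Any residue might give a weak myelin signal, but it would neither explain high CD44 nor erase it.

We therefore expect CD44 at or near the top of the list, with a clear positive fold change and a higher fraction of expressing nuclei, alongside any other genes specific to that population. SLC1A3 should be absent from the list, with a log fold change near zero, although it remains strongly expressed in those same cells. We would describe them as a CD44-high population of SLC1A3-expressing astrocytes.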